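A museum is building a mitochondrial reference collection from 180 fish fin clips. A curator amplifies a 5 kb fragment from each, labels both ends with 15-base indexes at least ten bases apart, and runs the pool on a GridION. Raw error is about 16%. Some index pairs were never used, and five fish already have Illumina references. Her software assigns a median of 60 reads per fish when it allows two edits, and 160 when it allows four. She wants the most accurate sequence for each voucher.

**1. What would she get wrong by simply choosing the larger read sets?**

She could report sorting mistakes as genetic variation. Four edits can mix fish within a read set, lifting consensus error from about 0.2% to about 2%, or from roughly ten to a hundred errors in 5 kb. The rule that indexes d edits apart correct k errors when 2k + 1 ≤ d offers false comfort. Real indexes may carry more than k errors, be mistaken for adjacent sequence, or lie closer together once indels count. Consensus calling does not reliably repair the resulting mixtures.

**2. How should she process the run?**

She should demand both indexes within two edits, choose primer tolerance separately, and filter by length and quality. Fish left with fewer than 30 reads get a second attempt at three edits, followed by resequencing if necessary. Her median is below the target of 100 or more, so further sequencing is sensible anyway.

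Before drafting and polishing each consensus, she should cluster its reads or search them against local references. Other pooled fish suggest crossover, whereas organisms amplified from the clip itself will persist under any index setting.

**3. How can she tell whether these numbers suit her data?**

She needs to check, because they have been tested only narrowly and can shift with chemistry, indexes, and software. For tolerance, she should sort at several settings and remain below any sharp rise in the fraction of reads assigned to unused pairs or wrong species. When a well-covered sequence changes under looser matching, the looser version is suspect.

For depth, she should repeatedly subsample well-covered reference fish at several read counts and compare each consensus with Illumina, including and excluding indels. About 0.1–0.2% error is a reasonable expectation. If accuracy is still improving at her intended depth, she should sequence further.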